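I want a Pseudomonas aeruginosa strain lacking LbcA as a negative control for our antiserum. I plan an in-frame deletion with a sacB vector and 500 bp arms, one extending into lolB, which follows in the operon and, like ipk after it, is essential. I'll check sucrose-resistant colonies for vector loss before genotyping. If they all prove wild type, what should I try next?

Most people would suspect broken sacB, but your vector check excludes those escapees.

Consider instead what else goes with the deleted stretch. An edit aimed at one property can spoil another that looks untouched. In cell-free translation, disabling a protein's export motif can prevent sugar attachment at an intact site next door, possibly through poorer enzyme recognition. Your lolB and ipk could similarly be intact but underexpressed, and you might abandon an obtainable control as lethal.

Staying in frame is no guarantee here: lbcA resists such deletion, but the aacC1 gentamicin cassette can replace it, solely in the operon's orientation. Its promoter probably supports the downstream genes, though that remains an inference. I'd build this now. Include the promoter, exclude terminators, and spare lolB's ribosome-binding site and start codon. Add gentamicin to the sucrose plates, confirm that neither vector nor lbcA remains, and keep the marker permanently.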